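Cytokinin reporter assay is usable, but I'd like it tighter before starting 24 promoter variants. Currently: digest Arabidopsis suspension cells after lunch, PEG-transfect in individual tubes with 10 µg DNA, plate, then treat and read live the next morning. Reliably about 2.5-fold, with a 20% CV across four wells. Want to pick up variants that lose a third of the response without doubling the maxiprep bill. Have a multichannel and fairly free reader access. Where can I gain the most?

Your biggest gain is probably treating on the day you transfect, since luciferase accumulating overnight can mask induction. Digest early and add luciferin about six hours after transfection. Read a baseline for an hour, add cytokinin by multichannel and leave the reader measuring every five minutes for six hours. Dividing by baseline, then by matched mocks, cancels much of the variation in cell number, but can't undo that masking.

Split each transfection between mock and treated wells, swirling often and using wide-bore tips. Then try halving cells, DNA and PEG together to pay for independent replicates.

Losing a third of the response takes 2.5-fold to 2.0, so aim for a CV near 10% and about five independent transfections across several days, with wild type on every plate. Stronger induction could mean fewer. Pilot on wild type first, comparing rests of four, six and eight hours with overnight, since cultures may differ. Choose the best separation from mock relative to noise, adding a Renilla control if scatter persists.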